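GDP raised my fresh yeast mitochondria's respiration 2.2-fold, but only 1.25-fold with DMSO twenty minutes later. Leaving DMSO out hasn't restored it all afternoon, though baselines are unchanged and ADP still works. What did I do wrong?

Probably nothing. Fresh yeast mitochondria can give one large GDP response, then a smaller one that holds for hours while ADP still works. The cause is uncertain, but your DMSO run probably just coincided with this drop, since omitting DMSO should otherwise have restored the response.

- Check on your next preparation by running GDP without DMSO immediately, then at 20, 40 and 60 minutes. Have the electrode calibrated before the last spin.
- If the response drops, try freshly thawed, neutralized GDP. Recovery would implicate the stock.
- Then try a thoroughly washed chamber and stopper to exclude carryover.

Report the first trace separately, because alternating the order within a preparation cannot cancel a one-time drop. Once two consecutive controls agree, interleave DMSO and control, ending with a control. Keep phosphate and ATP constant, since the response depends on both. This afternoon's tests are probably usable against the later controls, but including the first trace would mimic inhibition.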